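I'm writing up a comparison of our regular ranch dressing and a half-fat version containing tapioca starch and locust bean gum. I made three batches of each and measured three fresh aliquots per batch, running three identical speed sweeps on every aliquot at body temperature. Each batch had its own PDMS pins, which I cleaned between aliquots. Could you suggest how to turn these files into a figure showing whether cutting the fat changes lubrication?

Make a figure with three panels, one for each sweep number, and show both dressings against log speed in each. Your dressing evolves under heat and rubbing, so only the first panel shows it close to its original condition.

Resist the common habit of throwing that sweep away. The half-fat dressing may start with higher friction and then shed more of it, leaving hardly any gap by sweep 2. A grand average would also understate the initial gap.

To construct a panel, take that sweep from a batch's three aliquots and average at each speed. Then plot the mean and standard deviation of the three batch curves. Leave the slowest speeds in, so the boundary friction peak is visible.

Alongside the figure, report how much each dressing changes, calculating (μ₁ − μ₃)/μ₁ at that peak for each aliquot.

Finally, inspect the second and third aliquots on each pin set. If they start high again, permanent wear cannot account for the fall. If only brand-new pins show it, conditioning is likely, and dropping sweep 1 becomes defensible.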